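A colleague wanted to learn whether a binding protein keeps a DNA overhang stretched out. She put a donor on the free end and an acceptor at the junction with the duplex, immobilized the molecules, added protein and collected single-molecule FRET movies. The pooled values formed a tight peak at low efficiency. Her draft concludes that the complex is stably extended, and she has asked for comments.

FRET reports only the distance between the two dyes, and it falls steeply as that distance grows. The free end could therefore visit another part of the duplex while this signal stays low. Her data support a narrower statement: no close approach between the labeled sites was detected at her time resolution.

To test extension, she should retain the donor and compare the junction acceptor with acceptors about four and eight base pairs inside. A four-base-pair move also turns the dye much of the way around the helix, and can make a modest fluctuation into an obvious spike.

Each construct needs bare and bound baselines under identical conditions. She should examine hundreds of individual traces, with frames of 100 ms or less, then report the dynamic fraction and compare the ranges reached. Excursions should survive protein washout and be independent of protein concentration, with binding resistant to competitor DNA.

The complex may yet prove extended. Evidence for this placement effect comes from one system, so she must test it in hers.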